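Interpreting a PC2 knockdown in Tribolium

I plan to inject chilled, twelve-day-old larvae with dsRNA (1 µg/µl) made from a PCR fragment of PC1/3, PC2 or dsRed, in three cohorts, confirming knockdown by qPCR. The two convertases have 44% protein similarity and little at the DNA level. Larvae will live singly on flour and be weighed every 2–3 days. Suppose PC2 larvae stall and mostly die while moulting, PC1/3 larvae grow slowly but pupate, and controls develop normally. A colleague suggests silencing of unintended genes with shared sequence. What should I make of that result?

Provided qPCR confirms the knockdowns, you should read this as good evidence that PC2 is needed for normal larval growth and successful moulting, while PC1/3 supports growth and is less critical for moulting. Silencing of unintended genes is an unlikely explanation.

Your colleague's mechanism needs shared nucleotide sequence. Long dsRNA is cut into pieces of about 21 nucleotides, and efficient silencing generally requires a perfect or nearly perfect match over at least that length. The most plausible unintended target of either fragment is the other convertase, but 44% protein similarity with little DNA similarity leaves few opportunities for such a match. The phenotypes also argue against substantial cross-silencing: if each dsRNA strongly depleted both enzymes, the two groups should look alike.

For an unrelated gene to be responsible, it would have to share a suitable stretch with your PC2 fragment, be silenced strongly by a small fraction of the resulting pieces, and happen to be essential for moulting. Nothing here points to that combination, and searching the fragment against Tribolium transcripts would reveal such a match in minutes. A second, non-overlapping fragment is the usual formal confirmation for publication, and I would expect it to give the same phenotype.

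The result also makes biological sense. PC2 processes neuropeptide precursors in neuroendocrine cells, and insects rely on peptides to regulate growth and coordinate shedding of the old cuticle. Stalled growth followed by death during a moult is what you would expect if that processing failed. Meanwhile, normal development of the dsRed larvae shows that chilling, injection, dsRNA exposure and repeated weighing do not produce these effects themselves.

Report the weight curves, pupation rates and stage at death for each of the three cohorts, alongside the degree of knockdown, and attribute the moulting failure to depletion of PC2.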